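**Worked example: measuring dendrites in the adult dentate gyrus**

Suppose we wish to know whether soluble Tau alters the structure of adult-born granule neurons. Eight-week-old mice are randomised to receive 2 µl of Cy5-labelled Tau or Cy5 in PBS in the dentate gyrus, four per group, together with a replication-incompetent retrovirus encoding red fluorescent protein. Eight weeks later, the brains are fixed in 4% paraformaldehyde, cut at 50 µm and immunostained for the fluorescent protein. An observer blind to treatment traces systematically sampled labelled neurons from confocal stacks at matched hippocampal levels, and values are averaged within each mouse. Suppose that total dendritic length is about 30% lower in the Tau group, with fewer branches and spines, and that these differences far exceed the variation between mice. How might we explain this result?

The retrovirus labels cells that were dividing around the time of injection, so the traced neurons are about eight weeks old in both groups and developed after the treatment was given. Surgery, injection volume and dye are shared, tracing was blind, and the mouse is correctly treated as the unit of comparison.

We might wonder about the 50 µm sections, since a granule cell's dendritic tree can spread further than that and some branches will be cut off. Absolute lengths will therefore be underestimates. However, both groups were cut and sampled alike, and larger trees tend to lose more, which would narrow the gap. Truncation is thus an implausible source of a 30% deficit that far exceeds the variation between mice.

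Shorter dendrites with fewer branches and spines offer less room for excitatory input, although one time point cannot separate reduced growth from later retraction. The explanation is that exposure to soluble Tau impairs the development or maintenance of dendrites and spines in adult-born granule neurons.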